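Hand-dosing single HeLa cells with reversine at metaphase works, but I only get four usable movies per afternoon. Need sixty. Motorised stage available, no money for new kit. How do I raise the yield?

Dose the whole dish while filming many positions, then pick out the cells that were in metaphase when the drug arrived. With a synchronised culture, sixty should be achievable in a few sessions.

- Seed for 50 to 60% confluence on the day, ideally in a multiwell glass-bottomed dish. Each well gives you a separate dosing attempt, and one serves as the DMSO control.
- Block with 2 mM thymidine for 20 to 24 hours, then wash three times. Mitoses usually peak 8 to 10 hours later, so release early in the morning. Stagger wells by 45 minutes to spread the work.
- Mark 15 to 25 fields per well at 20×, or as many as you can revisit every two minutes. Favour fields rich in prometaphase cells, and keep them close together to limit travel and focus drift.
- Film for 15 to 20 minutes before dosing, so you know how long each cell has been aligned.
- Add an equal volume of warm medium containing 2× reversine, keeping your working final concentration (usually 0.5 to 1 µM). This mixes quickly, and tubing taped in place with a syringe avoids nudging the dish.
- Film for another 45 to 60 minutes, then move to the next well.

Decide your inclusion rule beforehand, such as a complete plate in the last frame before addition. Control cells matter here because metaphase cells would soon enter anaphase anyway. Collect the sixty over at least three days, as cells sharing a well aren't independent replicates.

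If too few cells are in metaphase together, use 9 µM RO-3306 for 16 to 18 hours and dose about 35 to 50 minutes after washout. The wave is much tighter, but it can raise segregation errors. If you need unperturbed cells, skip synchronisation and scan more fields. Avoid collecting cells with MG132 if you're measuring anaphase or exit, since it blocks both and washes out slowly.

Try one well first to check focus and timing.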